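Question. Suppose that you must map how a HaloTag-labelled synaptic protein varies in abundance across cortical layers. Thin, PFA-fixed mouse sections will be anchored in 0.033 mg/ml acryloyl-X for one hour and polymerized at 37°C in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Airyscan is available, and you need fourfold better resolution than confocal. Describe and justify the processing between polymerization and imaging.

Model answer. The quantity of interest is the amount of a marker that is attached to the gel only indirectly. In any such arrangement, a treatment that loosens the specimen may also dislodge the intermediate, and the marker goes with it.

Here the intermediate is the tagged protein, and the customary loosening treatments are protease and hot SDS. Either could lower intensities by an unknown amount. Faint synapses might drop below detection, so that a weakly labelled layer would appear to have fewer of them.

Airyscan supplies about twofold, leaving only twofold for the gel. It is an empirical property of this recipe that brain sections can expand that far without softening. I would therefore trim the gels and transfer them directly to pure water for three 1-hour washes at room temperature. Water does not overexpand intact tissue in this gel, whereas PBS would sacrifice resolution. Light anchoring, low acrylate and intact tissue probably all contribute, so I would change none of them.

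Because unsoftened brain cracks in some laboratories' preparations, I would process one section ahead of the others. It should show no tears or distortion, doubled landmark distances, and similar background-subtracted fluorescence summed over matched regions before and after expansion.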